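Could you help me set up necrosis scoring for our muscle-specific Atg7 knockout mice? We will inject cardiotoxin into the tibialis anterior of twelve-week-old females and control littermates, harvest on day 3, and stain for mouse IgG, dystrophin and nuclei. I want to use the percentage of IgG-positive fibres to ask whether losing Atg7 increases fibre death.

Look beyond the lesion in both groups before counting. In another autophagy mutant, the young male Atg16L1 hypomorph, most fibres out there contain IgG on day 3, judging from images alone. Wild-types have no such zone. The fibres also have displaced dystrophin, yet they seem to live, because by day 6 the area lacks IgG and has dystrophin at the membrane again. Nobody can yet assume that your females do or don't behave likewise.

Search whole sections for positive fibres of normal size and shape, with peripheral nuclei and no infiltrate around them. If there are any, tally them separately, working blind with thresholds from each genotype's uninjured muscle. Add a day-6 cohort and compare that area with uninjured knockouts, which may already have central nuclei.

Is this certain to give the right count? No. Its accuracy has not been established, and different mice cannot reveal one fibre's fate.

If the search finds nothing, use your planned percentage. Otherwise, exclude those fibres unless day 6 brings extra small, centrally nucleated fibres expressing embryonic myosin.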